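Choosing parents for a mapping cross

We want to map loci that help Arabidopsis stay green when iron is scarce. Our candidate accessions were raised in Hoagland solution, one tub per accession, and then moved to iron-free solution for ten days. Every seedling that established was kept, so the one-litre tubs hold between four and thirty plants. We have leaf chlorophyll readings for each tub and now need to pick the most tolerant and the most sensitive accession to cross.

Do not choose parents from this ranking, because a well-filled tub can make an ordinary accession look tolerant. Iron-starved roots induce IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. These metals appear to worsen yellowing. Crowded plants each get less of them and stay greener, so you could spend generations mapping a difference in stocking.

1. **Audit the existing tubs.** For each metal, supply per plant is concentration × solution volume ÷ plant number. Be especially wary of green accessions with small supplies.
2. **Repeat the screen at one plant per 400 ml.** This matters most, since equal volumes make the ranking fair and generous volumes bring out symptoms. If space is short, give every plant 100 ml. Replicate with separate containers, and pilot several densities if the equipment is new.
3. **Leave out iron alone.** Keep normal Hoagland manganese and zinc, because lowering both relieves chlorosis. Maintain sulphate, because sulphur starvation can dampen the uptake response.
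4. **Renew all containers on one schedule.** Skipping changes to exhaust iron may exhaust the other metals too. The effect of renewal itself is untested.
5. **Grow iron-supplied controls at the same density.** These distinguish naturally pale accessions from sensitive ones.
6. **Sample young leaves formed during treatment.** Older leaves developed while iron was available. Extract discs in pure acetone in darkness to protect the pigment, and read absorbance (A) at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by extract volume in ml and divide by disc area.
7. **Choose parents by the fraction of control chlorophyll retained.** Where yellowing is weak, measure leaf manganese, zinc and iron, since greenness need not mean more iron.

The density effect rests on limited evidence from one accession under short days, so check its size in both parents before crossing.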